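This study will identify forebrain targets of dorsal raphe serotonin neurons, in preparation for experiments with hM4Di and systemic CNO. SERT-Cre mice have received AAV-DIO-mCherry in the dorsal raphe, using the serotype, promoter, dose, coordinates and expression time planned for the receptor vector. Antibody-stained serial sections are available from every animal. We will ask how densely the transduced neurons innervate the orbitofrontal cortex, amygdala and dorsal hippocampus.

We will interpret axonal mCherry directly as a projection map. Such a reading would be unsafe with a receptor-reporter fusion, because axons carrying little receptor can escape staining while still losing output when their cell bodies are inhibited. Our vector encodes mCherry alone, so its distribution does not depend on receptor trafficking, and standard tracing analysis is appropriate.

We will first chart labeled cell bodies and exclude animals with substantial spread into the median raphe. We will then image three matched levels per target using identical settings. An analyst will outline regions on the counterstain, subtract background, and apply one threshold rule throughout. Axon density will be calculated as mCherry-positive area divided by region area.

Sections will be averaged within each mouse, and the mouse will be the unit of analysis. We will report individual values and paired differences between regions with confidence intervals. Innervated regions will be listed as outputs that the later manipulation could affect, with any claim about transmitter release left to functional measurements.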